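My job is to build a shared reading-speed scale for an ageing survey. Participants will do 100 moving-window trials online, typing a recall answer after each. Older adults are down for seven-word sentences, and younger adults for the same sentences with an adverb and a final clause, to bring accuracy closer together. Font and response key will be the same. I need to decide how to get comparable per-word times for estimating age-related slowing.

My first thought is to link the two forms through their common words. But common items only link two tests if they behave alike in both. When respondents set the tempo, the amount of surrounding material may alter how long they give to each item.

The common words would be my anchors, and only the young would meet them in long sentences. In this paradigm that brings times down, perhaps because a longer mask invites a smaller allowance per word. The reason is unproven, but the danger is clear: I would exaggerate the slowing with age.

Could I correct it afterwards? Age group and length coincide, so a model can't separate them. Residualising within participants would remove the very group difference I'm after.

It has to be fixed in the design. Longer sentences can make identical words about a quarter faster, early words included, even when recall is tested on every trial. That number is too provisional to subtract, especially across ages. I'll ask for both forms to be randomly assigned within each age group, with the same probes and trial count. Then I'll model log time on shared words by age, length and their interaction, adding standardised trial and participant and item intercepts, and report the age difference at each matched length.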